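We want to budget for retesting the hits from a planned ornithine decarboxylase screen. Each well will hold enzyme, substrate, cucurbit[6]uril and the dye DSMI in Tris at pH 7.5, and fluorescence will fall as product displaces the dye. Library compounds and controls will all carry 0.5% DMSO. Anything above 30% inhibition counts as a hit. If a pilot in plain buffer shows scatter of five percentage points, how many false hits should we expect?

Expect many more than the pilot suggests. To see why, let H be the reading without product, L the uninhibited reading, and F a compound's reading. The window is W = H − L, and

inhibition = 100 × (F − L)/W.

Well noise s therefore produces scatter of roughly 100 × s/W percentage points. Adding a constant to every reading changes nothing, which is why matched vehicle corrects an offset. Shrinking W, however, magnifies the scatter.

DMSO dims the cucurbit[6]uril-DSMI complex itself, removing about half the signal near 0.05% and most of the window at 0.5%. If W fell to a fifth, for illustration, with s unchanged, five points of scatter would become 25. Inactive compounds would often cross your threshold.

The remedy must therefore restore W. Use aqueous stocks where possible. Otherwise, run the reaction separately, with enough enzyme and substrate to survive dilution. Transfer timed 2 µL samples into 198 µL of 0.66 µM host and 4 µM dye, giving 0.005% DMSO, and read after more than 10 minutes in darkness. Base the budget on control scatter in that format, and screen once the Z-factor exceeds 0.5.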